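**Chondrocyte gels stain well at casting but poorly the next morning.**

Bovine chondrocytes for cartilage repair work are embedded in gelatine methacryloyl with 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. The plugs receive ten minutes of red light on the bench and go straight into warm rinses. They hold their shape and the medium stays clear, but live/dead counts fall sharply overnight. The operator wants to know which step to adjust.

Suspect leftover DMA. Most can remain unreacted in a firm plug, and warmth greatly increases its toxicity, even during prompt rinsing.

Cure at 4 °C, then give two ten-minute washes at 4 °C, using about 3 mL per 50 µL plug. Replace the medium before incubating. Cold slows curing, so confirm that a cell-free plug survives an hour at 37 °C. Fix the chilling time and remeasure stiffness, which may rise.

Evidence for this protection is limited to fibroblasts, so check chondrocyte cold tolerance and compare next-day survival with bench-cured plugs.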